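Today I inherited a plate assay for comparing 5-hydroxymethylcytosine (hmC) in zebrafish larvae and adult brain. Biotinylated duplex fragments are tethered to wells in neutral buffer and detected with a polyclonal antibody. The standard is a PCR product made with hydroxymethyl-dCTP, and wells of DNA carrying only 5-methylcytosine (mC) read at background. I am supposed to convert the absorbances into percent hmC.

The strands are never separated, and the standard's CpGs carry hmC on both sides. In the fish, hmC will also sit opposite mC or unmodified C. That matters because a polyclonal can recognize hmC/hmC and hmC/mC while almost missing hmC/C. Replication puts fresh C opposite old hmC, so growing larvae could read falsely low. Extra antibody may not rescue them, and the blank mC wells say nothing about whether mC helps a facing hmC get recognized.

Before converting anything, I'll order one single-CpG duplex in five versions: C/C, mC/mC, hmC/C, hmC/mC and hmC/hmC. Excess unlabelled strand during annealing will keep leftover labelled strand from mimicking duplex binding. I'll titrate antibody against 0.75 nM probe with a few micromolar competitor duplex, leave it overnight at 4°C, and measure shifted/(shifted + free) on a cold native gel.

If hmC/C falls well below hmC/mC, this curve cannot give percent hmC. I shouldn't presume the outcome, as the evidence covers only one polyclonal on short probes. For totals, I'll rework the assay around fully denatured samples and standards.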